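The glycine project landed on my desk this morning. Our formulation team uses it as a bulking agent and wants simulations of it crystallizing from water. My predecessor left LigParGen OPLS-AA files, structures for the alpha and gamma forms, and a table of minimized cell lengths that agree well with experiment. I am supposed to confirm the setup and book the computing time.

Before booking anything, I need to watch the crystal at room temperature, with tabulated OPLS-AA running alongside as a control. I will give each model about 5 × 5 × 5 alpha cells and at least 10 ns at ambient pressure, with independent axis scaling. If the molecules lose order and then neither travel nor turn, I have an amorphous solid.

The control matters because LigParGen derives its own charges, making these effectively two force fields. I will compare them on the hydrogen-bonding atoms. For urea, the stronger generated charges seem to destroy the lattice altogether, yet the minimized cell and cohesive energy remain believable. My inherited table therefore settles little, and I will interpret energies only once I have seen order.

I cannot assume glycine fails just because urea does. If it holds, I will repeat from gamma and at higher temperatures to look for trapping. Then I will check solution density, radial distribution functions and diffusion up to supersaturation, using one water model. The computing time goes to a model that passes in both crystal and solution.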